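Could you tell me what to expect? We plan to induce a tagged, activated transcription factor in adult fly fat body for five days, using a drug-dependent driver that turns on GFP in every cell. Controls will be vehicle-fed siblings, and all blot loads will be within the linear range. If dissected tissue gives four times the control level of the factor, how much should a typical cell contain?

Most people would ask about saturated bands, but your linear loading takes care of that. My concern is that one number will speak for many separate units. Pooling can hide a large effect in one part, because unchanged parts dilute it or opposing parts cancel it. Walking bees can spend equal time in ultraviolet and green light although most enter green first, probably because longer stays in ultraviolet offset that preference. The total conceals both behaviours.

Your lysate pools cells, and any that stay at baseline will dilute the rest. If only a quarter respond, your fourfold band means thirteenfold in those cells and no change in the typical one.

I can't predict your fraction, because the evidence comes from one protein. But a driver that gives GFP everywhere can leave another protein detectable in only a minority of cells. Stain for your factor in both groups on day five, at the same age and dose, and count every cell with a nuclear dye. If all shift together, fourfold is reasonable. Otherwise, measure the fraction f above a threshold set from controls, and estimate the responders' level as 1 + 3/f times baseline, assuming the others are unchanged.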